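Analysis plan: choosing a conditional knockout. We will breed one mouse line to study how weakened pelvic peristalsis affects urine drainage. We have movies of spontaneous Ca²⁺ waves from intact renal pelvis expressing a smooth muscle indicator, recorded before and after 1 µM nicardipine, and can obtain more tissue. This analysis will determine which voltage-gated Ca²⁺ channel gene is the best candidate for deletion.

The gene will not be chosen from the nicardipine movies alone. In this tissue, 1 µM nicardipine can spare wave frequency and propagation, while the same concentration of isradipine can abolish detectable waves. Persistence may reflect Cav1.3, which is less dihydropyridine-sensitive than Cav1.2. Abolition may involve isradipine's additional block of T-type channels. Either drug alone could lead us to breed the wrong line.

1. We will assign fresh preparations to nicardipine, isradipine, the selective T-type blocker TTA-A2, or time-matched vehicle. Three mice per group will provide the pilot variance for sizing further work.
2. Each drug will rise tenfold from 1 nM to 10 µM, with ten minutes of equilibration and five of recording per step. Single-dose movies will comprise ten minutes of baseline and twenty at 1 µM.
3. Frequency and amplitude will be scored separately in proximal and distal regions, since roughly half of waves normally stop short of the distal pelvis.
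4. A line along the pelvis will generate a space-time map. Propagation will equal 100 × wave distance / longest distance in that recording. We will include waves that stop early and compare animal means.
5. Wall movement will be tracked, because contractions can outlast detectable fluorescence.

Submicromolar suppression by both dihydropyridines will favour an L-type gene. Suppression by isradipine without nicardipine will be reported as "isradipine-sensitive waves", keeping both Cav1.3 and T-type genes on the shortlist. A TTA-A2 effect will support a T-type contribution without identifying isradipine's target. Persistent waves will not exclude L-type genes, even if the response to 60 mM KCl disappears, because depolarisation strengthens dihydropyridine block.

Our choice will remain provisional. Evidence for the disagreement is limited, and both explanations are untested. A smooth muscle indicator also cannot identify the cell a drug acts on, so cell-specific deletion will itself be the test of our assignment.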